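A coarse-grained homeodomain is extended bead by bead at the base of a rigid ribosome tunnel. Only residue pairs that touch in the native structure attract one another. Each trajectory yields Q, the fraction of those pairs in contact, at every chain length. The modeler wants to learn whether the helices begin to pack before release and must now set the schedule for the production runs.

With addition interval τ and outward transport time T, roughly T/τ beads arrive while the chain makes room. When τ is far below T, beads should accumulate, and closer beads form more contacts. Hurried growth can thus raise Q even if folding follows release, which folding times alone cannot predict.

This argument has little direct testing, and escape time after release only approximates T. Therefore, run 30 to 50 independent trajectories each at τ and 10τ. Keep the shortest τ whose mean Q matches the slower curve, within uncertainty, at every length.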